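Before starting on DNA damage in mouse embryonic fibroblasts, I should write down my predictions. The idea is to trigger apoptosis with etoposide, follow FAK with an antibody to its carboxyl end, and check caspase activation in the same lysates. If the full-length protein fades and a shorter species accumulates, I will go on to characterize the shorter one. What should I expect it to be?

Calling it a caspase fragment is customary, but one band rising as another falls does not prove descent. I should expect a 40 kDa band that is FRNK, which these cells synthesize from a separate transcript even while caspase 3 is active. My antibody sees it because it matches FAK's end. The useful question is whether the band needs FAK at all. I will stress FAK-null cells whose internal transcription unit is intact, such as exon 15 knockouts. If it shows up there, I will look for its own transcript and skip cleavage mapping.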